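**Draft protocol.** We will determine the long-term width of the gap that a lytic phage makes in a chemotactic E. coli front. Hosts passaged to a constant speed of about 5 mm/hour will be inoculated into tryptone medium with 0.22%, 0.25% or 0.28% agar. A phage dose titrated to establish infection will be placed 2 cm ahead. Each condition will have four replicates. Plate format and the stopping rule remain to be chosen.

**Comments.** Agar stiffness might seem a threat to phage transport, but all three concentrations lie within the workable range of 0.2–0.3%.

The open question is how to recognise a final state. A regular trend is easily mistaken for one when its own by-products are slowly building up an opposing influence. The observation must outlast that delay.

As this gap grows, it leaves attractant unconsumed, and that eventually turns both flanks inward. A standard 9-cm plate ends during the straight, widening phase and would overstate lasting clearance. The width you want belongs to the narrow travelling infection that remains after the flanks meet, perhaps at around 30 hours and 15 cm, though this will vary with the phage and the agar concentration. Add these steps:

1. Inoculate near one corner of a 24-cm plate, placing the phage along the diagonal.
2. Overlay mineral oil and image for about 48 hours.
3. Subtract each frame from the next, so that lysis behind the front is not counted as a gap in it.
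4. Plot gap width at the front through its rise and fall.
5. Accept a value only when width has plateaued and infection speed equals front speed.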